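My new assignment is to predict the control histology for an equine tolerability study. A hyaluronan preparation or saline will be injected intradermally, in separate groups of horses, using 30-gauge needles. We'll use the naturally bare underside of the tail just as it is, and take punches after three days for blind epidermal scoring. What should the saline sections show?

Systemic spillover from the treatment would be most people's first concern, but the saline horses never receive any.

What about the handling common to both groups? A control procedure can produce the outcome itself and bury a real effect, as when light used to manipulate neurons wipes out maze preference even in control mice. For horse biopsies, the known offender is shaving with antiseptic scrubbing, which can leave normal-looking skin microscopically ulcerated and inflamed days afterwards.

But that injury needs someone to shave or scrub, and this bare skin is being used as it is. There's no preparation wound to heal. I'll predict an essentially intact epidermis, allowing for a needle track and a slight reaction around it. The ordinary saline comparison covers the puncture, so I'll keep the design and schedule, and score the treated sections against those controls.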